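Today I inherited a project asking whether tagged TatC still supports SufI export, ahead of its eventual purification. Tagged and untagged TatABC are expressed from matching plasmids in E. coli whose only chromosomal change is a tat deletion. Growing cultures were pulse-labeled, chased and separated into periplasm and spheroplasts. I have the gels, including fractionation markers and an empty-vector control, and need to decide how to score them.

Export here took place in living cells. A shortage of the glycolipid MPIase becomes a concern when Tat is extracted and rebuilt in liposomes, where signal cleavage can also fail. These cells had intact membranes, normal glycolipid synthesis and their own leader peptidase, so nothing needs adding back and mature protein is a valid readout. I will confirm clean fractionation from the markers, divide mature periplasmic SufI by total labeled SufI with loading corrected, and compare tagged with untagged TatC, using the empty vector as background.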